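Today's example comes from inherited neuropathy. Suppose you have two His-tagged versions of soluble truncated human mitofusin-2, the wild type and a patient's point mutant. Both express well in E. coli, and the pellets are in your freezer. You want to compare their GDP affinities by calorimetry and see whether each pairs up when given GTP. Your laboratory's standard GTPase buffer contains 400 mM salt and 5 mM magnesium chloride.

Leave that buffer on the shelf. In it, MFN2 holds on to nucleotide from the bacterium and comes through mostly as dimers, which survive hydrolysis. You would be titrating filled sites and trying to assemble something already assembled.

So we make two changes together. We withhold magnesium, which generally steadies bound nucleotide, and we raise the salt, which probably loosens the dimer. Their separate effects are unknown, so do both.

Work cold, in HEPES at pH 7.5 with 2.5 mM β-mercaptoethanol. Keep NaCl at 1 M for lysis, the nickel wash and elution, taking imidazole from 30 to 300 mM to elute. Dialyze overnight at 800 mM NaCl, and finish any tag removal without magnesium. Only on the sizing column does the protein meet 5 mM MgCl₂ and 150 mM KCl. Omit DTT there for calorimetry.

How do you know it worked? Light scattering should give about 50 kDa. But a monomer can still hold GDP, so denature a little of each protein and look for released nucleotide by HPLC before comparing them.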